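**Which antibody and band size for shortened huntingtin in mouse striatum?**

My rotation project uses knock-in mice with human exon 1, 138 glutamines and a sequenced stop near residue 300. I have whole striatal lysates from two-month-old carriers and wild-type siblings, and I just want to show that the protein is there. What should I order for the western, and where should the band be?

Order mEM48 and nitrocellulose. Despite your long repeat, 1C2 may show nothing at native expression, and the fragment can be lost on PVDF. Titrate mEM48 from 1:50, and transfer the stacking gel to catch aggregates alongside soluble protein.

Although your allele encodes more, expect an exon 1-sized product at about 50 kDa on Tris-glycine gradients, or possibly 100 kDa on Tris-acetate. It should align with a similar-repeat exon 1 transgenic control and be absent from the wild-type siblings. Labs report mixed success, so compare antibodies and membranes yourself.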